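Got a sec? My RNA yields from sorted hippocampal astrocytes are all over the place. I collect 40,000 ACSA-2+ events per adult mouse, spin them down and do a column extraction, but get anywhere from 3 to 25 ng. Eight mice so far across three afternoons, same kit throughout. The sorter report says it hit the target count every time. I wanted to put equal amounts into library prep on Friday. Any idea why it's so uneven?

The spin is my main suspect, because 40,000 fragile astrocytes make an invisible pellet that's easily lost. Sort straight into TRIzol LS or RLT with beta-mercaptoethanol, keeping at least three volumes per volume of sorted fluid, then vortex and freeze.

Next, the sorter counts debris as events too. Gate ACSA-2-bright cells with a nuclear dye such as DRAQ5, and check a few under the microscope. Dim events can also add neuronal and endothelial RNA, so if you included them, check Snap25 and Pecam1 by qPCR where RNA allows. Yields that cluster by afternoon would suggest digestion or sorter setup.

If you used a NanoDrop, remeasure on a Bioanalyzer Pico chip before anything else, since NanoDrop readings are unreliable this low.

Friday should still work. Provided the RNA is intact, put 1 to 2 ng of each into a low-input kit such as SMART-Seq, using the same cycle number throughout.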